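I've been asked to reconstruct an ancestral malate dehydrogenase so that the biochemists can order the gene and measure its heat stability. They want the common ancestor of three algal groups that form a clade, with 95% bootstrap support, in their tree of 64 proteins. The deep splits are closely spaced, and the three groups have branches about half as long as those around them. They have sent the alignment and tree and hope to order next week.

The target groups have conspicuously short branches in a region with little internal signal. Their faster neighbors may have attracted each other, leaving these three united by residues inherited from much further back. In that case, the requested ancestor never existed as drawn. Reconstruction software takes the tree as given, so confident residue probabilities wouldn't warn me.

Before reconstructing, I need a divergence ranking that doesn't depend on their topology. I'll count unique substitutions at nearly invariant sites, then see where 100 random sequences of the same length and average composition attach when added one at a time under parsimony. Branches that collect 5% or more come out, and I'll repeat about four times, going by rank in later rounds, since the fastest hide the moderately fast. Then I'll recheck using each remaining lineage's slowest member.

If low divergence alone picks out these algae, the node is uncertain, though not disproved. I'll look for corroborating genes or indels, reconstruct under plausible alternative trees, and recommend testing each differing ancestor before anyone draws conclusions about heat stability.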